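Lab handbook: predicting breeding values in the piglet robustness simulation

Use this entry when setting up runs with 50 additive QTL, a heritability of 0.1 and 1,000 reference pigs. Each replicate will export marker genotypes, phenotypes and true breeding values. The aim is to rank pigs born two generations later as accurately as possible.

1. Run a random forest alongside GBLUP. Once tuned, it is more accurate at about 50 QTL despite pure additivity, especially with few, noisy records.
2. Tune markers per split and leaf size on a separate replicate, so the evaluation stays independent.
3. Fit both models to the same remaining replicates, so differences are paired.
4. Correlate predictions with the later pigs' true values, and report the mean difference with its standard error.
5. Rank these pigs with the forest. Return to GBLUP for runs with 100 or more QTL, where the lead disappears.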